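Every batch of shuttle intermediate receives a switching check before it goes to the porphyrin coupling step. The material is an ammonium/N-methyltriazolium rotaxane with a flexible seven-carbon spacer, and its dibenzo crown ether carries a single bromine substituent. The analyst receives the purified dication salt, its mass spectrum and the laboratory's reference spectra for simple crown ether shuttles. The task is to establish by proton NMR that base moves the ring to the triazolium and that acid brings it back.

Use the ordinary reference shuttles, and expect the N–CH₃ signal to move upfield on deprotonation. The opposite prediction, about 0.6 ppm downfield, applies when the crown bears a flexibly tethered porphyrin. There, the dication is thought to fold tightly enough for the porphyrin to shield the vacant triazolium, and shuttling disrupts the contact. This intermediate carries only bromine on its crown, so that source of shielding is absent.

1. Dissolve the salt in the deuterated solvent used for the references, and record a spectrum at the same temperature. Matching the conditions keeps solvent and temperature effects out of the comparison.

2. Assign the N–CH₃, the triazolium C–H, its adjacent CH₂ and the CH₂ groups flanking the ammonium. Together, these signals report on both stations.

3. Add base in small portions until the starting signals disappear, and record the spectrum again. Incomplete deprotonation leaves a mixture that is harder to read.

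4. Subtract each starting shift from its final value. Expect roughly +1.5 ppm for the triazolium C–H, +0.7 ppm for its adjacent CH₂ and −1.2 ppm for the flanking CH₂ groups. This pattern shows that the ring has changed stations.

5. Confirm that the methyl has moved upfield, as it should when the crown's aromatic rings arrive and shield it. If it has not, check the assignment and look for overlap with signals from the base.

6. Add acid and confirm that the original pattern returns. Recovery distinguishes reversible switching from decomposition.

7. Release the batch if these checks agree. No conformer calculations are needed, because ring position alone explains the changes.

8. Label the recorded criteria as applying to the bromo intermediate. The coupled product will need its own assessment of whether the porphyrin can reach the triazolium.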